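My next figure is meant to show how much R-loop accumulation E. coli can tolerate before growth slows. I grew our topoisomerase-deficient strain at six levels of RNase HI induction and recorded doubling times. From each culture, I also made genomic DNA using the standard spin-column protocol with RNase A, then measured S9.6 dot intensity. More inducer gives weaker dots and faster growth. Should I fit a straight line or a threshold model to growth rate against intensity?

Remeasure the horizontal axis before fitting either. Double-stranded RNA can escape RNase A, bind S9.6 and diminish as RNase HI rises, so even your smooth dose response could reflect RNA contamination.

At every induction level, digest two 300 ng portions with 2 units of RNase III each, including RNase H in one, for three hours at 37°C. Clean them up and spot equally on one membrane. Check that the double digests are almost blank, digesting longer if needed. Then model growth against the difference within each pair, treating any threshold as approximate.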